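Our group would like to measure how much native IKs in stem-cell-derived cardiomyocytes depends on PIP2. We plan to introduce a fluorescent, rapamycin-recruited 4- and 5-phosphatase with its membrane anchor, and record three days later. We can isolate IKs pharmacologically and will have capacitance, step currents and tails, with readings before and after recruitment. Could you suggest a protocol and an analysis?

A quick before-and-after figure could tell you that depletion removes little IKs when the constructs had already removed most of it. In HEK293 and CHO cells, the dual phosphatase Pseudojanin and its anchor nearly abolish current through KCNQ1/KCNE1, the IKs channel, with no rapamycin present. Whether this carries over to cardiomyocytes or other recruitable enzymes is unknown, and findings are mixed between laboratories, so build the test into your preparation.

Split one batch of myocytes three ways. The first portion receives active phosphatase and anchor. The second receives catalytically dead phosphatase and anchor, at the same DNA dose and for the same three days. The third receives neither and shows your ordinary IKs.

Identify transfected cells by their fluorescence, and set no minimum current. It will be tempting to dismiss a myocyte with hardly any IKs as immature, but doing so could discard exactly the loss you need to detect.

Before any rapamycin, record at a set time after break-in, such as two minutes, isolating IKs identically in all groups. Divide its end-of-pulse and tail amplitudes by capacitance, then compare densities. The active-versus-dead difference is the result everything else depends on.

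Don't substitute a PIP2 reporter image. The imaging evidence is limited, but Tubby stays at the membrane with the same uninduced constructs that suppress the current.

Should too little IKs remain, reduced or shorter expression is worth trying first, and a voltage-sensitive phosphatase is another possibility. Neither approach is known to solve this, so measure the baselines again after switching.

Where active and dead myocytes start level, recruit the enzyme and judge their after/before ratios against each other at matching times. Where active myocytes start lower, state that reduction as a finding, and limit your conclusions about rapamycin to the IKs still present when you added it.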